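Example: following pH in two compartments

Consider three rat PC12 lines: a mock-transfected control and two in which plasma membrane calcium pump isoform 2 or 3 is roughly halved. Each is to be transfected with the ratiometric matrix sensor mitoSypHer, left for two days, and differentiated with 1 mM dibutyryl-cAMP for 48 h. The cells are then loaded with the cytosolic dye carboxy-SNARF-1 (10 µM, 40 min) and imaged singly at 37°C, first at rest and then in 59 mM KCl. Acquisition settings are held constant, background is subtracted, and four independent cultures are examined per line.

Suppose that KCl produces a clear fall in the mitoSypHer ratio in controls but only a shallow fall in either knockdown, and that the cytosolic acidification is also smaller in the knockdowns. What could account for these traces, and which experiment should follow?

The natural reading is that the knockdowns take in less acid. KCl opens voltage-gated calcium channels, and the plasma membrane pump imports protons as it expels that calcium. With fewer pumps, the cytosol acidifies less, and the matrix follows.

Could the knockdown instead have changed how mitoSypHer responds to pH? Its ratio depends on protonation of a chromophore within the same protein, in the same compartment, in all three lines. Halving a pump in another membrane may alter matrix calcium, but the sensor has no calcium-sensing domain, and taking a ratio cancels differences in expression. Moreover, SNARF, a chemically unrelated dye, shows the same trend in the cytosol. An altered sensor is therefore an implausible explanation.

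The next experiment should test the proton exchange mechanism: repeat the challenge without external calcium, and separately with the pump acutely inhibited, while monitoring calcium in parallel. Both treatments should blunt acidification in controls and narrow the gap between lines. The straightforward reading holds: both compartments acidify less in the knockdowns, most likely because the pumps import fewer protons.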